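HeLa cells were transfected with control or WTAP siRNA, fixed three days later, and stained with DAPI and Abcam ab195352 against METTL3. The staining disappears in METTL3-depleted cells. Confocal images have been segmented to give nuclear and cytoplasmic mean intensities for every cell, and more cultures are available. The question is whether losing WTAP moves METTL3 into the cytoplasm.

Dividing nuclear by cytoplasmic intensity is the usual approach, but it assumes comparable detection in both compartments. Each intensity equals background plus concentration times detection efficiency, e. For concentrations N and C:

R = (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) = (e_nuc / e_cyt) × (N / C).

For ab195352 in immunofluorescence, e_cyt is very small. R is therefore inflated, and C can rise without adding any recoverable signal. Knockdown removes whatever was visible, so it cannot test e_cyt. Neither can denaturing blots, where this antibody detects both pools.

Since no correction factor is known, you must change e_cyt itself. Stain fresh coverslips with Proteintech 15073-1-AP, which detects both pools, titrating against METTL3-depleted cells. Confirm that cytoplasmic staining rises whenever clean cytoplasmic fractions gain METTL3 and, where possible, that it tracks anti-tag staining of tagged METTL3. Then calculate R and report its numerator and denominator too.

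The antibody difference rests on one laboratory's evidence, so repeat these checks for each lot and cell type.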